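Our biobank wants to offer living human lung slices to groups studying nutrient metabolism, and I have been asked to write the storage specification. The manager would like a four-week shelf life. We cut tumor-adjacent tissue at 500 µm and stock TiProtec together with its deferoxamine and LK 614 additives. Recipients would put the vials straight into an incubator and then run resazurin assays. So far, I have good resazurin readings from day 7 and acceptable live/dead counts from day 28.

Most people would first use every additive, confirm that the cells still stain as alive at expiry, and sign off. That is tempting, since both additives are iron chelators that protect many cells in the cold. But in lung slices warmed in their storage liquid, they can leave metabolism about twofold lower at three weeks and fivefold lower at four. Neither of my records could reveal this. Day 7 is too early, and membrane staining doesn't register the loss.

My default for four-week stock will therefore be TiProtec with neither chelator. The supporting evidence covers few donors and one assay, so I'll qualify it here.

First, I'll culture new slices overnight and take a starting Alamar Blue (resazurin) reading for each donor.

Second, I'll allocate 4 mm punches from a shared slice at random to the plain solution or to one freshly supplemented with 100 µM deferoxamine and 20 µM LK 614. I need triplicates of each for days 14, 21 and 28.

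Third, each punch will go into 500 µL containing 1% penicillin/streptomycin and stay at 4 °C with no solution changes.

Fourth, on each test day I'll mimic a recipient by giving the vials three hours at 37 °C. The punches will then get two hours with the dye in warm DMEM/F-12 lacking phenol red, beside blank wells.

Finally, I'll work out 100 × (stored signal − blank) / (baseline signal − blank), donor by donor. That percentage at expiry will decide the formulation.

Our product sheet should recommend use within two weeks and warn that about half the activity will probably be gone by four, even without chelators. I can't promise fibrotic responsiveness past day 14, and diseased lungs or thinner slices will need their own qualification.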